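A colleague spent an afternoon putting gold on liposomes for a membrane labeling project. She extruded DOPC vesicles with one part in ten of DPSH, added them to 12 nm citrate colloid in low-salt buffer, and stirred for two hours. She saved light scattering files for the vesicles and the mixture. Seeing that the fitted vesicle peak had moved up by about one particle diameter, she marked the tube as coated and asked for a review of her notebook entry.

The entry does not yet support that label, since a fitted peak can shift this far with no attachment. She should reopen the files. A lower Z-average, polydispersity approaching 0.3 and a separate small peak would point to free gold.

That is the likely outcome here. The lipid providing her thiols also carries an anionic phosphate, so the vesicles and citrate particles repel each other, and sulfur rarely gets close enough to bond.

She should repeat the preparation with positively charged vesicles. A new batch with about 25% DOTAP by mass is one option. To keep her present composition, she can titrate a 9 mg/mL suspension with 1 M HCl until its zeta potential becomes positive, perhaps around pH 2. The colloid must not be acidified by itself. She should deliver two 50 µL portions, three minutes apart, into 220 µL of roughly 1 mM gold, stir for two hours, dialyze overnight in cold Tris, and recheck the pH.

One narrow population with a Z-average gain of roughly 15–45 nm would then support attachment, though it would not prove a complete coat.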